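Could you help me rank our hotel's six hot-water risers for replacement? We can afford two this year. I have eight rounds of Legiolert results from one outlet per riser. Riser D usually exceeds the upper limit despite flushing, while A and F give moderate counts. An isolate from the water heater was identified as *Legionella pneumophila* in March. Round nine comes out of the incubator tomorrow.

Ask the lab to hold tomorrow's trays, because your ranking depends on what is growing in them. Other bacteria can turn wells brown or cloudy. If one lives in D's outlet, it could saturate tray after tray and draw your budget away from a riser with more *Legionella*. The heater isolate validates none of the outlets.

1. Have randomly selected large and small positive wells from every tray tested by *L. pneumophila* PCR, working at BSL-2. Ten confirmations out of ten support a true-positive fraction of at least 74%, with 95% confidence.
2. Accept the most probable number (MPN) when all selected wells confirm, noting how many were tested.
3. If any fails, test the other positives and recalculate from confirmed wells of each size, or list the tray as unquantifiable. Never scale the MPN by a percentage, since it is nonlinear.
4. Mark the eight earlier rounds presumptive. Resample about a liter per outlet, adding BCYE agar plates and bulk-water qPCR.

Rank on confirmed counts alone. Keep existing controls running, since false positives would not prove D safe.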